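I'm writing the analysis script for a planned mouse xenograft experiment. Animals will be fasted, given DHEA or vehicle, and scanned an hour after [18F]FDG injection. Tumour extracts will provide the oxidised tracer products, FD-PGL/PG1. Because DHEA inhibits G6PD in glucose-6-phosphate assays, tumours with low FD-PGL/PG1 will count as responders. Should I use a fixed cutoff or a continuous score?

Best answer: Either score fixes its sign from the native reaction and applies it to a chemical stand-in. Stand-ins can go the other way, because drug action may vary with substrate and tissue levels also depend on supply. Your most affected tumours might then rank as the least responsive.

In cultured cancer cells, DHEA and G6PDi-1 can increase FDG uptake and FD-PGL/PG1, while depleting G6PD reduces that metabolite and depleting H6PD barely touches it. The cause is unresolved, other labs' evidence is mixed, and animals remain untested, so check before coding a direction.

Run tumour lysates on FDG-6-phosphate and glucose-6-phosphate, each with and without DHEA. In the parent cell line, compare the drug with individual G6PD and H6PD knockdowns at about 72 hours to identify the peak's source. Then analyse tumour uptake and metabolite fraction as continuous, two-sided outcomes, without classing a rise as nonresponse.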